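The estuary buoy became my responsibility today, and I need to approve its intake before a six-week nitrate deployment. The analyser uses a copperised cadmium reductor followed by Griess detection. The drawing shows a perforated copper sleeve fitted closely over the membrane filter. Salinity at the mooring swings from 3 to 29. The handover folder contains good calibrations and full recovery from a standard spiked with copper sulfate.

What matters most is that every sample will sit against copper before reaching the reagents. Estuarine thiols and chloride apparently stabilise the leached metal as Cu(I), which can catalytically destroy the diazonium intermediate. That explanation is an inference, but I cannot risk readings that are something like 20–90% low.

Does the folder help? The spike only shows tolerance of Cu(II), which I would expect with cadmium. The calibrations used clean solutions, and the onboard standards will bypass the sleeve altogether. Nor can I argue from the copper in the reductor, which should stay metallic while the cadmium corrodes. Even a convincing tidal cycle would prove little, because a suppressed signal still rises and falls.

Here is my plan.

1. I will redraw the intake with a 0.45 µm polyethersulfone membrane, a plastic holder and a plastic sleeve, and check the nearby buoy hardware for copper alloys and copper paint. Simply widening the sleeve is not enough, as no safe clearance is known.
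2. I will book regular filter changes and use the first visits to confirm the interval. If growth outpaces us, I will look at mechanical cleaning.
3. Before anyone reuses the copper sleeve, I will collect fresh water from low tide through to high tide. I will measure replicates of each sample through both intakes, matching the buoy's pause between measurements.
4. I will compute percentage bias, 100 × (sleeved/plastic − 1), at each salinity and judge it against replicate scatter. Blending river water with standard seawater will not do, since a blend can pass where real estuarine water fails.
5. I will also challenge the sleeve with nitrate in artificial seawater containing 8 mg/L glutathione.
6. Once we are moored, I will compare readings with simultaneous bottle samples taken clear of the intake. A deficit that grows towards high salinity would send me back to the hardware, since one correction factor could not cover the tide.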